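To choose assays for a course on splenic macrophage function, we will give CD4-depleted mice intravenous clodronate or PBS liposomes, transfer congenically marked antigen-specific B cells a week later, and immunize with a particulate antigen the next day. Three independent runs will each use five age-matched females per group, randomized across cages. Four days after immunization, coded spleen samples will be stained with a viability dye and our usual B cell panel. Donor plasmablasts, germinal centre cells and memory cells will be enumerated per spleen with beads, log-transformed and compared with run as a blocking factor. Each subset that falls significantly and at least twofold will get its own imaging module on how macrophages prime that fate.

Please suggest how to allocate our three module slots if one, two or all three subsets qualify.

The number of qualifying subsets may not tell you how many macrophage functions there are to image. Counts per spleen identify an effect on a particular fate only when the donor population feeding those fates is comparable between groups. Here all three descend from the same transferred cells, and clodronate removes the marginal zone macrophages that capture particles. If fewer donor cells settle, meet antigen or divide, every subset could fall twofold with no change in fate choice. Three modules would then illustrate one early defect under three names.

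A single hit could mislead too. The familiar three-way classification comes from responses with T cell help and time to mature. At day four in CD4-depleted mice, plasmablasts are plausible if the particle is repetitive enough, but germinal centre cells will probably be sparse, and a memory gate may largely contain unrecruited or recently activated cells. Plasmablasts could therefore qualify alone because nothing else was plentiful enough to fall measurably.

Macrophage recovery worries me less, since marginal zone populations generally take weeks to return, even if the red pulp is refilling. The week's gap also makes direct liposome toxicity to donor cells unlikely. Randomization, coding and blocking protect against chance and handling differences, although they would faithfully reproduce either problem above.

I would change the allocation rule, using the same flow files, so that a subset earns its own module only if it forms a clear population in PBS controls and falls as a share of total donor cells as well as in number. Whether one, two or three pass your original threshold, give the first slot to particle capture and early B cell activation. Give the others to the strongest subsets passing the stricter rule, presented as macrophage-dependent responses, since even proportions can shift with reduced division. Any unclaimed slots can cover donor cell expansion and marginal zone architecture after depletion.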